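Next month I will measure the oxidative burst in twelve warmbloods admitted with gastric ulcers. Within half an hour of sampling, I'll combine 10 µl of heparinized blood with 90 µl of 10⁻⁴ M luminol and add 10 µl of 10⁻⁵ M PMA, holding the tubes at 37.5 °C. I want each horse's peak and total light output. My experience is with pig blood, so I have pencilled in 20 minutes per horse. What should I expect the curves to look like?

A 20-minute result would give you peaks and totals that are too low, and it could make normally responding horses look feeble. Your mixture contains about 0.9 µM PMA, and in patients like yours the light peaks at around 50–60 minutes. At your planned finish, expect a line that is still heading upward. Nobody has established whether the delay belongs to horse neutrophils or to assay conditions such as dose and warming, but recording through the decline works either way.

Keep your mixture, and add a parallel tube for each horse with buffer replacing PMA. Read both every 5 minutes for 90 minutes, returning them to the dark at 37.5 °C between readings. That duration is a practical choice with room beyond the expected peak, and has not been shown to be the best one. Subtract the control, then take the maximum and the area over the same interval for every horse.

Look at each trace before discarding its tube, since a curve cut short can only be redone with fresh blood. Book 90 minutes, and run longer if the slowest horse has not started to decline.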